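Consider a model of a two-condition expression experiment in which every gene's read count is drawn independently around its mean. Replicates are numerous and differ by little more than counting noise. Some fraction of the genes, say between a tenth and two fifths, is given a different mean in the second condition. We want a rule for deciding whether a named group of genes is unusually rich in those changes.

A negative binomial count with mean μ and dispersion φ has variance μ + φμ², so its relative spread is √(1/μ + φ). For abundant genes this approaches 10% at φ = 0.01 and 55% at φ = 0.3.

In such simulations, gene set enrichment analysis (GSEA) with signal-to-noise scores and sample permutation produces many false sets at φ ≤ 0.01, and few or none at 0.3. It may be that a handful of abundant genes carry a set, or that all changed genes score highly enough for an ordinary share to suffice.

We can build the rule without settling that. If changes fall at random, a set's members occupy random positions in the gene ranking. For k members among N genes, walk down the ranking, adding 1/k at each member and subtracting 1/(N − k) elsewhere. Compare the largest departure from zero with those of random k-gene sets. This is unweighted preranked GSEA.

That comparison treats genes as independent, which real pathway members often are not. For our nearly noise-only replicates, then, use the preranked test and corroborate key sets with camera, which models correlation.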